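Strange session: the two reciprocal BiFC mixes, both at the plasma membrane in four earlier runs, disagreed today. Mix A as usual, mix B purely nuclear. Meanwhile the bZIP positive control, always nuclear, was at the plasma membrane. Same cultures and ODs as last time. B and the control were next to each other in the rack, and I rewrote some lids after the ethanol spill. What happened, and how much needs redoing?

Mix B and the bZIP control almost certainly got swapped, most likely when you rewrote the lids. Each gave exactly the pattern expected of the other, and they were neighbors in the rack. A biological change would have to move both pairs in opposite directions on the same day while leaving A alone.

Your four earlier runs stand, and at most this costs you one infiltration. How far back to go depends on which lids you rewrote. If they were only on the final mixes, the cultures should be fine. If any were on cultures or stocks, treat those tubes and anything grown from them since as suspect, and restreak from glycerols that weren't involved.

If you want confirmation, run PCR on the leftover mixes and their source cultures with primers specific for the bZIP and for one of your inserts. The tube marked B should contain the bZIP, and the one marked control should contain your gene. Pairing a gene primer with one in the appropriate YFP half also distinguishes A from B. If the tubes are correctly labeled, the swap probably happened during infiltration or when labeling leaves or slides. A blot of the infiltrated patches for the construct tags can settle that, provided the fusions differ in size.

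I'd repeat B and the control from verified cultures, and include A and your usual negative controls, since that adds only a few patches and gives you a complete matched set. Keep the ODs and imaging day the same. Only if a verified B comes up nuclear again would I sequence the plasmids and consider a real relocalization.

Record today's B and control as a suspected swap, and leave them out of figures and quantification, because reassigning them by appearance assumes the result you're testing. A is usable if its label and those of its negative controls were untouched. For next time, pencil on tape on the side of the tube survives ethanol.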